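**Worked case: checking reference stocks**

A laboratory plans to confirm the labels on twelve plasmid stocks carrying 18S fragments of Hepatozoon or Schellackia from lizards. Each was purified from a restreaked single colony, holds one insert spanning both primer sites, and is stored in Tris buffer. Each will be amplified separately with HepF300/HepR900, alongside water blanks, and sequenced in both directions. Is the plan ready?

Contaminated reagents are the usual worry, but the blanks already check for them.

More interesting is the use of one amplification to say what a sample contains. Where different sequences share a reaction, the better-copied one can conceal the others. In co-infected blood, these primers favour eimeriorinids such as Schellackia over their intended target, so a clean Schellackia trace leaves Hepatozoon undetermined.

Such concealment needs two competing templates, and each tube here receives one cloned insert. A Schellackia trace therefore identifies that stock, with no Hepatozoon behind it to uncover. Run the plan as written, align each pair of reads to reference sequences, and accept the labels that match.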